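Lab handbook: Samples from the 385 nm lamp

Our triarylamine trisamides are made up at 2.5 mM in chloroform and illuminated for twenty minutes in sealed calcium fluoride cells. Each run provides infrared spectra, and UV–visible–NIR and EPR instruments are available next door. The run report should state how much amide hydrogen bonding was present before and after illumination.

The usual analysis counts all missing free N–H as bonded, but photo-oxidation also removes that signal. A few percent of radical cations can affect several times as many molecules, apparently through mixed-valence aggregates.

1. Measure just before illumination and keep a dark control of identical age and thermal history, because these solutions can assemble unaided.
2. Calculate apparent bonding as α = 1 − A/(cℓε), using the 3433 cm⁻¹ area, total concentration, path length and integrated absorptivity of dissociated neutral molecules.
3. Overlay normalised time courses for free N–H loss, 1566 cm⁻¹, 820 nm and EPR calibrated with TEMPO. Agreement means oxidation may explain the loss. This also tests the assignments, which rest on few compounds.
4. Enter the dark value as an estimate, and the illuminated value and increase as upper bounds. List the radical percentage separately, because subtracting it ignores the affected neutral molecules.
5. Record light-driven assembly only if the 3290 and 1655 cm⁻¹ bands exceed the control and scattering agrees, since oxidised species themselves absorb near 3200 and 1566 cm⁻¹. Run scattering promptly, as radicals decay.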